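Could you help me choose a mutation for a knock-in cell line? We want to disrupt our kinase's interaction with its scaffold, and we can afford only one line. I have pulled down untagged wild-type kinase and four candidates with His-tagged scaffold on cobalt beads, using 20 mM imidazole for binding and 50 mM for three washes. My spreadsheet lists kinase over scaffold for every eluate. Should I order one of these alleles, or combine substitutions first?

Your 50 mM imidazole washes catch my attention, because on cobalt they may remove scaffold as well as background. Bound kinase could help the scaffold stay, giving wild type a larger denominator. Your spreadsheet would then overstate the mutants' residual binding, and you might add substitutions you do not need.

It is unclear how many protein pairs behave this way, so test yours before ordering. Run several kinase doses in independent replicates, keeping scaffold input, beads, washes and gel loading identical. Include scaffold alone, and each kinase alone at every dose.

Read both proteins in pmol from their own standards on the same gel. For each candidate and dose, calculate:

(mutant with scaffold − mutant alone) / (wild type with scaffold − wild type alone).

Chart recovered scaffold next to these values. Keep your existing ratios only if scaffold recovery stays at the scaffold-only level within scatter.

Shortlist the candidate with the least bound kinase, and combine substitutions only if substantial binding remains. These values are semiquantitative, so confirm your choice by immobilizing biotinylated kinase before committing to the line.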